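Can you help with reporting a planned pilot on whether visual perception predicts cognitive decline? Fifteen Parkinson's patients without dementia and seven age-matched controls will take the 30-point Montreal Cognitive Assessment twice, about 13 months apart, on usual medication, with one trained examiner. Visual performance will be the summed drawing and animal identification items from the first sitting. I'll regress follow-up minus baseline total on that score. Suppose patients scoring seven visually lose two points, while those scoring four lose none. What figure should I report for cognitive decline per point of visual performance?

You shouldn't report any figure from this regression as decline attributable to visual performance. The arithmetic gives about 0.67 extra points lost per visual point over 13 months, but that slope could appear even if vision predicts nothing.

Your visual items are part of the baseline total, so any luck on them raises the predictor and is also subtracted in the change score. Someone who fumbles the clock once will tend to recover those points, masking losses elsewhere. Someone scoring seven, the maximum for cube, clock and naming, can only stay level or fall on those items.

Could this be large enough to matter? As a rough illustration, if half of the three-point gap reflects day-to-day variation, regression to the mean supplies 1.5 points of your two-point difference. It also pushes in exactly your direction, making better performers seem to decline faster.

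Instead, regress the follow-up score on the remaining 23 points against baseline visual score, adjusting for baseline on those same 23 points, and report that coefficient with its confidence interval. Better still, add a separate visual perception test before you start.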